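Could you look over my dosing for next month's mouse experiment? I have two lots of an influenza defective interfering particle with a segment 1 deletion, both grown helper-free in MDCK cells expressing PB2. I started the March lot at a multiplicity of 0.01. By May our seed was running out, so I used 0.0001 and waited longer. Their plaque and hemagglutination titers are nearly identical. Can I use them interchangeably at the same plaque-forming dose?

Compare their activity first, because the May lot could be over tenfold weaker. Your cells provide PB2, so particles without the deleted segment still form plaques and agglutinate red cells, yet cannot interfere. At 0.0001, most early infections involve one particle, which probably lets those incomplete particles accumulate.

Run replicate RT-qPCR on released particles with a primer spanning the deletion junction. Divide those copies by the mean for segments 5 and 8. If the references agree and May's ratio is lower, suspect segment loss. Also check all segments for new deletions by RT-PCR.

Let an interference assay decide. Test both lots in ordinary MDCK cells at a challenge multiplicity of 0.01, since a heavy challenge can make unequal lots look alike. Count released virus by plaques on ordinary cells too.

If May is weaker, remake it, starting near 0.01 and harvesting at the plaque titer peak. That value rests on thin evidence, so test the new lot as well. Remember that MDCK assays with trypsin largely miss interferon effects, which may matter in your mice.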